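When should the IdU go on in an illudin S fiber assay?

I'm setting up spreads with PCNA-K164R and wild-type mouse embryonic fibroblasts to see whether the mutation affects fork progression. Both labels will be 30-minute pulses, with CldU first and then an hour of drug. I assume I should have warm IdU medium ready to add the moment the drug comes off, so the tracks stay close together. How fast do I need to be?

Wash the drug off, then wait about three hours in label-free, drug-free medium before adding IdU. Illudin S needs activating, and its impact keeps growing after removal. Rushing can make K164R resemble wild type, which costs you far more than separated tracks do.

Keep CldU before treatment as your baseline. Score the colors as independent populations and divide the IdU median by the CldU median, with vehicle dishes timed identically.

Three hours isn't a proven optimum, so try zero, one and three in your mouse cells and take the shortest that clearly resolves the genotypes.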